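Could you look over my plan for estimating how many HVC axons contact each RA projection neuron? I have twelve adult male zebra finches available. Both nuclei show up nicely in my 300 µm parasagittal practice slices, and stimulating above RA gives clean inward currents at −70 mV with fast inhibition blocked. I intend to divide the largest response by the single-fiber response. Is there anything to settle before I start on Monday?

Most people would first glue the hemisphere flat, since that displays both nuclei together. However, seeing both ends of a pathway does not mean you have kept the middle. A straight axon angled θ away from a slice of thickness t exits within t/tan θ. At 26°, that is roughly 600 µm in your sections. The surviving fibers still give clean responses, so you could undercount without noticing.

Make a 26° wedge before Monday. Lay each hemisphere's cut midline surface on it with the dorsal edge at the low end, and section at 300 µm. Take the slice with over 600 µm of RA and plentiful entering fibers, and stimulate about 1 mm dorsal to RA.

The benefit has not been quantified, so compare wedge and flat hemispheres in your first birds. Favor the plane with larger maximal currents and comparable single-fiber currents, then keep it fixed.

Accept a maximum only when threefold stronger stimulation adds nothing. Divide it by the mean successful response at intensities giving 25–75% failures. Report the count as a minimum that assumes linear summation.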